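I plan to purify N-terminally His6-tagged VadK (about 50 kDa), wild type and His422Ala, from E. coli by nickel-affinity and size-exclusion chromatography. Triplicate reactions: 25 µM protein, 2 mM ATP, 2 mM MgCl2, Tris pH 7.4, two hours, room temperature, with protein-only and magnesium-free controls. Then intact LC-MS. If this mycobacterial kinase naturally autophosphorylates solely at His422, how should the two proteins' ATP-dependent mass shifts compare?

The chemistry most worth considering is that phosphohistidine is acid-labile, and intact LC-MS usually uses formic acid. Erasing the difference would require nearly complete hydrolysis during a few minutes on the column. Partial loss is more likely, so keep samples neutral until injection, use a short run without strong column heating, and treat the measured occupancy as a minimum.

The His6 tag could in principle affect activity, but it is small, distant in sequence from residue 422 and identical in both proteins. It would have to abolish catalysis or become a phosphate acceptor itself to mislead you, and nothing here suggests either. Any tag modifications acquired in E. coli will also appear in your protein-only controls.

Expect wild type with ATP and magnesium to gain a species at +80 Da, readily resolved at 50 kDa, probably alongside some unmodified protein and without a ladder of further phosphorylations. That gain should be absent or much weaker without magnesium. His422Ala should show no ATP-dependent shift. Compare each with its own protein-only control, because the substitution itself makes the mutant about 66 Da lighter.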